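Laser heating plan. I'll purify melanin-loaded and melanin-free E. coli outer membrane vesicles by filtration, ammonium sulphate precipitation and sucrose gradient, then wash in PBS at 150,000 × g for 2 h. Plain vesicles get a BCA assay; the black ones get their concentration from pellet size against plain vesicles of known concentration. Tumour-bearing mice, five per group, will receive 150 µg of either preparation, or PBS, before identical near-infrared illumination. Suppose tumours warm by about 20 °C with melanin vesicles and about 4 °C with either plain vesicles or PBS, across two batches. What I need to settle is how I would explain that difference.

I would explain the extra 16 °C or so as photothermal heating by melanin. The pigment absorbs near-infrared light and releases nearly all of that energy as heat, whereas vesicle lipids and proteins absorb very little at these wavelengths. The 4 °C rise with PBS is the laser heating the tissue itself, and plain vesicles add nothing measurable to it.

Could unequal dosing account for the gap? Pellet size is a crude measure, and melanin may alter packing, so the black vesicle dose could be off by perhaps twofold. But plain vesicles heat no more than PBS, and doubling or tripling an essentially non-absorbing material would still give almost no extra heat. A dosing error could change how much warming I get per microgram, but it could not create this contrast. I will simply report the melanin vesicle dose as an estimate.

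With identical illumination and the same result from two batches, the explanation stands: the vesicles bring melanin into the tumour, where it converts the laser light to heat.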